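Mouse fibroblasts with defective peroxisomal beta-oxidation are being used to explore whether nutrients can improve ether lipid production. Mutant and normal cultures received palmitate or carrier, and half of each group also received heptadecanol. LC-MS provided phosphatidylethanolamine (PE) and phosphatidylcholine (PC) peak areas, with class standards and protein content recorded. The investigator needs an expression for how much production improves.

Most people would first add everything labeled. But if palmitate multiplies mutant ether PE labeling, E, by r while ether PC labeling, C, stays constant, the total changes by (rE + C)/(E + C), which understates any rise. Falling wild-type PC also lowers the benchmark.

Therefore, isolate PE(O-39:7). Its signal scales with extraction yield and cell material, giving A = (area / class standard area) × standard amount / mg protein. Removing background gives S = A(labeled) − A(unlabeled).

Compare supplemented mutant S with untreated mutant and both normal groups. Examine PC(O-37:4) separately, since this HeLa pattern needs confirming in fibroblasts.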